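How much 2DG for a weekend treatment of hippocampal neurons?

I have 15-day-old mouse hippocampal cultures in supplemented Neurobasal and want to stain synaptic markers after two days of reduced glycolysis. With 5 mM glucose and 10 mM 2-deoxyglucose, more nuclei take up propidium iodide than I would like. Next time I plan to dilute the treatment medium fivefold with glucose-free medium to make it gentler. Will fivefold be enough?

Your diluent contains no glucose, so the neurons would be left with just 1 mM, and with an inhibitor still competing for it. Expect more death. At one glucose to two 2DG, survival tends to worsen as the concentrations fall, whereas 10/20 mM can match controls.

One untested explanation is that neurons need a minimum glucose flux. Simple competition gives v = Vmax × G / (Km + G + Km × D/Ki), where G is glucose, D is 2DG, and Km and Ki are their half-saturation constants. Dilution shrinks everything containing G or D but leaves the lone Km, which is millimolar for transporters. Flux therefore drops.

Go up to 10/20 mM and run it beside your present mixture. For each, include glucose alone and the same glucose with mannitol substituted for 2DG. Score propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei in several independent cultures, since no firm threshold is known. Keep a mixture that adds no death through a third day, and check that it lowers NADH/NAD+ after roughly two hours.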